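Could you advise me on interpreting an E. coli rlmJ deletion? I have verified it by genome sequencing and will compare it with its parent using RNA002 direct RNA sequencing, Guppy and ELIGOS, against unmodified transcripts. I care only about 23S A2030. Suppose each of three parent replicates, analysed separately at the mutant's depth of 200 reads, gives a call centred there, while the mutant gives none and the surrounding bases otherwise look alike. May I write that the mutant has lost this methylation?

Yes, that would be the right reading. A missing call misleads when the pipeline cannot see the site even in normal cells. That happens with your chemistry and software in at least one wild-type E. coli strain, where methylated A1618 goes uncalled. Laboratories differ in what they detect, so the thing to check is your own parent.

Your design already supplies that check. A2030 would be called in every parent replicate at the mutant's depth, which is well above the 20-read minimum, with nothing nearby accounting for the difference. You also have independent genetic evidence, because A2030 is RlmJ's target and you have verified that the gene is gone.

I would proceed as follows.

1. Run all samples with the same settings and the same unmodified control.
2. Plot the parent and mutant signals across A2030 and 10 nucleotides on each side.
3. Put the read depths and the deletion verification in the figure legend.

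If the outcome is as you describe, report loss of m6A2030 in the rlmJ deletion.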